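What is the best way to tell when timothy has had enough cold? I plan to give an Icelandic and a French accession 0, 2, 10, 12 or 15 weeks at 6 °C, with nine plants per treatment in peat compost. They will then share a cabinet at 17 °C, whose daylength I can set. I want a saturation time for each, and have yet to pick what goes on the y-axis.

You'll be reading your answer from a plateau, and a curve can level off for two reasons. Either the process is complete, or the thing measured has stopped following it. With an indirect measure, the second can pass for the first and make a small dose look sufficient.

The customary y-axis in winter cereals is final leaf number. Timothy, however, may produce few leaves even when it stays vegetative. Stalled growth or diversion to side tillers might explain this. Your curve could be level from week zero, suggesting that neither accession benefits from chilling.

Leaf number in this grass often misses even an outright cold requirement, so plot heading date, proportion of plants heading and percentage of generative tillers. Observe for about 100 days and show non-heading plants explicitly. Count elongating tillers, which have nodes but a vegetative apex, as their own class, and dissect any you doubt. Calculate main and side tillers separately, because main tillers saturate first. Saturation is the duration beyond which heading date and both generative percentages stop improving.

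Set the cabinet to 16 h and quote that with your estimates. At 20 h, a northern type like yours may flower without cold even if it requires it at 16 h.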